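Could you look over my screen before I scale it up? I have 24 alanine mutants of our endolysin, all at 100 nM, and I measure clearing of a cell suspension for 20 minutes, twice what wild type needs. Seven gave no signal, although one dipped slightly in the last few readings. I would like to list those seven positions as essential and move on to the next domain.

That final dip could be lysis just beginning. Impaired endolysins can lag beyond an hour yet eventually kill about as well as wild type, so all seven might be active.

Repeat with enzyme-free controls for three hours minimum, extending any unfinished traces. Long lags aren't universal and that duration is tentative, but this run will settle yours. After control correction, fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)] for the initial and final plateaus (A1, A2), midpoint (t0) and width (τ). Give each mutant two scores beside wild type: lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ).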